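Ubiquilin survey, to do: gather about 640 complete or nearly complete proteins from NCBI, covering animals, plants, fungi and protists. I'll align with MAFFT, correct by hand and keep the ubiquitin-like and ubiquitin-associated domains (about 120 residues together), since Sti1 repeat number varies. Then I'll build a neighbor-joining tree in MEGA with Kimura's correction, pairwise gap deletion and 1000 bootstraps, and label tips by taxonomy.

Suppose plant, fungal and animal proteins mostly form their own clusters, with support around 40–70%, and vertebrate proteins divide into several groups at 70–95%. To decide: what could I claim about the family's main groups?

I could claim that ubiquilins broadly group by plant, fungal and animal lineage, with weak to moderate support, and that vertebrates have several better-supported subgroups. This fits mainly vertical inheritance followed by duplications within lineages.

The question is whether about 120 residues can support that much across 640 proteins. So short an alignment carries little information about ancient splits, making 40–70% support unsurprising even for real groups. However, the tree is built without the taxonomic labels, and noise would be very unlikely to sort most sequences into their own kingdoms. The short alignment therefore limits claims about deep branching order and stray sequences, while leaving the broad pattern intact.

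The vertebrate groups, at 70–95%, are firm enough to describe as candidate subfamilies. Where the same species contribute distinct genes to several groups, I can call them paralogues, and the range of species in each will roughly date its origin. I'll present these groups with their bootstrap values and collapse branches below 50%.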